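A channel opener can overcome a standard dose of blocker by acting on the very channel you meant to block. With cloned Kv7.3/Kv7.5 channels, 10 µM XE991 leaves roughly half the current, and adding 10 µM retigabine lifts it above its original level with the blocker still present. Retigabine enhances the remaining current, so this rescue needs no second target. Cloned Kv7.4, by contrast, is mostly blocked and barely recovers. Be alert whenever an opener's effect survives a blocker whose dose was chosen by custom or from another subunit. Assuming complete block can make you dismiss the right channel and chase an off-target effect.

1. Identify the subunits your cells express. Quantitative PCR with immunostaining is a workable approach, provided you do not compare brightness between antibodies. Watch for Kv7.5, whose low sensitivity to XE991 is a likely explanation for the strong rescue, although the Kv7.3 partner could instead make the channel more responsive to retigabine.

2. Measure block and rescue in a few of your own cells, because results differ between labs. At your working voltage, record Kv7 current in vehicle (Iv), in 10 µM XE991 until block stops deepening (Ix), and then with 10 µM retigabine added (Ir). The fraction left unblocked is Ix/Iv, and a workable measure of recovery is (Ir − Ix)/(Iv − Ix), where one means full rescue.

3. Compare those currents with your usual readout under matching conditions. A vigorous response to the blocker does not show that block is complete. In A7r5 vascular muscle cells, XE991 triggers calcium oscillations and voltage spikes, yet retigabine stops both and returns calcium to baseline with both drugs present at 10 µM. Recording voltage alongside calcium shows such a reversal but does not identify the channel responsible.

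Rescue of current above baseline is known to occur with cloned Kv7.3/Kv7.5 at −20 mV. For Kv7.5 alone, Kv7.4/Kv7.5, native channels or other blocker and opener pairs, make the same measurement before assuming either complete block or rescue. If the current recovers, do not count the opener's persisting effect as evidence of another target. If the current stays almost fully blocked while the opener still changes your readout, test other targets.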